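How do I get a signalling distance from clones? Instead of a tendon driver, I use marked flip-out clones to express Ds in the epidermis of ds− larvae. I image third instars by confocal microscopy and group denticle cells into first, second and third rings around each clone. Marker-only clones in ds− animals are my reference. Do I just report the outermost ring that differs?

Cells away from a Ds source can change orientation even when Ds cannot signal, so your outermost altered ring may exaggerate the distance. Make both kinds of clone, Ds-expressing and marker-only, in ft− larvae too, where Ds lacks its binding partner. Compare matching row positions. For every ring, calculate polarity toward the clone as (Ds − marker-only) in ds− minus (Ds − marker-only) in ft−, treating larvae as replicates. Count outward only while that value's confidence interval stays above zero. This assumes both mutants suffer similar side effects.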